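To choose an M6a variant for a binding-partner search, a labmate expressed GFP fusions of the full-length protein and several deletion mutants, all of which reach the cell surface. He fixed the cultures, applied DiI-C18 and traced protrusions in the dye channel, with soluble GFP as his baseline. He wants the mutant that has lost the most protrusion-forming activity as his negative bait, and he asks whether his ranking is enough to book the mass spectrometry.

The natural first move is to pick the mutant whose DiI score lies nearest the baseline. However, DiI can fill thin induced tubules poorly. An active mutant could look inactive, and using it as negative bait could lead him to discard the very partners he wants.

He should rebuild the ranking from the GFP channel, using a GFP-tagged, non-tubulating surface membrane protein as the baseline. Soluble GFP shows tubules poorly because they contain so little cytoplasm. Red fusions with NBD-C6-sphingomyelin are another option, since that lipid reaches tips better. The size of any staining shortfall is unknown, so he should check stain counts and lengths against the tag in the same cells.

He also needs tag-channel counts and lengths before and after fixation for the variants and the control. Fixation can eliminate around half of fine protrusions, though the loss for M6a is unmeasured. If either measure drops, he should rank living cells.

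He can then count attached protrusions above a preset length, such as 5 µm, and choose a mutant that still resembles the membrane control.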